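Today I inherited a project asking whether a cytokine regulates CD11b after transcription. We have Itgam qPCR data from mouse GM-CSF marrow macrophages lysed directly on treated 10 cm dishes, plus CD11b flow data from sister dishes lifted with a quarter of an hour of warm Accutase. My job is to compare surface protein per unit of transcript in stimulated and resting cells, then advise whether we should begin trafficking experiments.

A quick protein-to-transcript ratio could credit the cytokine with something we did during harvest. The RNA samples never met the enzyme, while the flow samples had a long, warm digestion that can reduce CD11b staining, probably through proteolysis. I cannot assume that stimulated and resting cells lost equal fractions, and these files offer no correction factor. I need new cultures.

My main change will be to keep the digestion short and at room temperature, letting a scraper finish the job. I will rinse each dish with calcium- and magnesium-free PBS, add 4 mL of room-temperature Accutase, and time ten minutes on the bench. Many cells will still be attached, and I will stop anyway. The loose ones go into cold medium with 10% serum. I will gently scrape the others into cold PBS, rinse the dish, and pool it all. Then I will spin at 300 × g for ten minutes, wash, and stain with a viability dye in the panel.

The evidence behind this timing is modest, so I need to test our antibody. For both conditions, parallel dishes will get EDTA on ice for 15 minutes before scraping. Within matched live-cell gates, I will divide each marker's Accutase intensity by its EDTA intensity. A ratio further below one than replicate scatter explains means a shorter digestion or a switch to EDTA.

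I will also compare viability and subset frequencies, since even unwarmed Accutase can shift subsets and F4/80. EDTA may leave only about 70% of cells alive, which could bias my reference, and I can clean up with a density gradient if necessary. Trypsin is out because it markedly lowers F4/80. Untreated dishes would release the cells easily but change their biology, so I will keep our plastic and record its type. Only after these checks will I compare protein with RNA from the new cultures.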